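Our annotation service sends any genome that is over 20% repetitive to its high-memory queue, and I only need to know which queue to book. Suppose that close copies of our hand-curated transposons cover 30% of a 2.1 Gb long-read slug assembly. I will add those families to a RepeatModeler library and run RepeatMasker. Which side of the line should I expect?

You are taking a total from a tool that recognises only some forms of its target, and such totals fall short when other forms are present. Here, long satellite arrays can elude both the library and RepeatMasker's search for short tandem units, so the printed percentage may well be much too low.

For that to change your booking, however, the omission would have to leave you below 20%. Your curated transposons already cover 30%, and RepeatMasker will have their sequences. Any overlooked arrays only put the true value further above the line. Expect about 30% or more, run the pipeline as planned, and book the high-memory queue.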